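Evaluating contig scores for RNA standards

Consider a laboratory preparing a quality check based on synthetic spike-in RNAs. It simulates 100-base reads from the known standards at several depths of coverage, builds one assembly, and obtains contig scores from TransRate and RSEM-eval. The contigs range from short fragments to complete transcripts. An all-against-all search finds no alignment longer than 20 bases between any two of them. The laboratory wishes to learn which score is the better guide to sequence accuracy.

The design of such a comparison depends on whether contigs compete for reads. Where one is contained in another, it may be assigned no reads and receive a bottom score however accurate it is. Many such contigs can overturn the order of two scorers, which is why redundant assemblies are analyzed both with and without them.

In this assembly, no two contigs share anything approaching a read's length. None is contained in another, so that mechanism is absent and the standard analysis is appropriate.

Match the contigs to the standards by reciprocal best alignment, recording separately how many remain unmatched. Define precision P as correct bases divided by contig length, and recall R as correct bases divided by the standard's length. Accuracy is their harmonic mean, F = 2PR/(P + R). Compute each score's Spearman correlation with F across all matched contigs, low scorers included, assigning average ranks to ties. Report the sample size, the two coefficients and their difference with a paired bootstrap interval. A clear difference identifies the better guide for this assembly.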